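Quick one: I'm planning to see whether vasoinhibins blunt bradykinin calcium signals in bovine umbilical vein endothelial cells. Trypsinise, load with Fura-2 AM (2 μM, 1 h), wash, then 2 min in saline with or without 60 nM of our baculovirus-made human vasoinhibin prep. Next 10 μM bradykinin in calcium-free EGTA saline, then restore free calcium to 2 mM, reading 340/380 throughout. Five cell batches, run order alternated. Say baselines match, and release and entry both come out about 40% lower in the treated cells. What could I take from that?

Let's draw the two phases. In EGTA, the bradykinin peak reports release from stores, and the rise on restoring calcium reports entry. Both groups share the trypsinisation and loading, the order alternates and the baselines match, so handling is a poor explanation for the difference.

Could something else in the prep be responsible? At 60 nM we are adding only about 1 μg/ml of protein, so a reasonably concentrated stock brings little buffer with it. A contaminant would have to cut a strong bradykinin response by 40% within two minutes without disturbing resting calcium. Endotoxin is the usual suspect, but insect cell expression avoids its main source, and its typical endothelial effects are slower and activating. Carryover is therefore unlikely to explain this much, unless the stock is very dilute or contains detergent. Matched buffer in the control, or an immunodepleted prep, would tighten the attribution.

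Next we ask whether the two reductions are independent. Store depletion itself opens entry channels, so less release can produce less entry, and similar percentages fit a single upstream effect. That limits what we can say about mechanism without undermining the inhibition.

We can take it that the vasoinhibin prep rapidly blunts both bradykinin-evoked calcium release and the subsequent entry by about 40%, most likely through the vasoinhibins themselves. The simplest reading is action at or before store release, for example on the receptor, phospholipase C or IP3 pathway. To claim a separate effect on entry channels, we would need reduced entry after emptying stores equally with thapsigargin.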